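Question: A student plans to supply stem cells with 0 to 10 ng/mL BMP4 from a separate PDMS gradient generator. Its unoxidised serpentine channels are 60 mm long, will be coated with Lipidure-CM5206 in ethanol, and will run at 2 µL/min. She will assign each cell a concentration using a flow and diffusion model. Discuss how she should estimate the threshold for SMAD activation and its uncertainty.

Model answer: The concentrations are calculated, and the calculation trusts an unbonded surface film to prevent losses. When such a film is cast from a solvent that cannot open up the underlying network, it probably remains a superficial, easily displaced deposit.

Ethanol swells PDMS very little, so the long serpentines may remove BMP4 that the model counts as delivered. The fitted threshold would be too high, and its confidence interval would not reveal the bias.

She should first change the coating solvent. This MPC polymer applied from ethanol can leave walls about as adsorptive as untreated PDMS. Applied at 0.5 wt% in 1:9 (v/v) ethanol/chloroform, it provides blocking that tolerates ethanol washes and heat sterilisation, probably through entrapment in the swollen surface. She should coat the bonded generator briefly under a fume hood, dry it until dimensions and mass stabilise, then sterilise and rinse it. Because results with albumin do not guarantee BMP4 recovery, she should assay the outflow at working concentrations. She can then calibrate the model to those values, fit a threshold for each independent run, and report the uncertainty across runs.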